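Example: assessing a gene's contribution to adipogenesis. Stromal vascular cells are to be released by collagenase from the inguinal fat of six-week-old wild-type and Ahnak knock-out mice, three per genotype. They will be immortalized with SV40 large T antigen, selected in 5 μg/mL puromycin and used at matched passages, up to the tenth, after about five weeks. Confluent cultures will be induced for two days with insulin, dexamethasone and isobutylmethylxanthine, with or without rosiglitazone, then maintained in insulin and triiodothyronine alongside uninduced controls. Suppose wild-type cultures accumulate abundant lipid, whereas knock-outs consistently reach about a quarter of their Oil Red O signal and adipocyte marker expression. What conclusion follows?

The first thing to establish is whether the cultures can still differentiate after this preparation. Large T antigen interferes with Rb and p53 and can hinder adipogenesis, and extended passaging can also erode the capacity to form fat cells. If these effects had been severe, both genotypes would have differentiated poorly, leaving little room to see a contribution from Ahnak.

Here, the wild-type cells went through the same immortalization, selection and number of passages, and they accumulate abundant lipid. The preparation has therefore left the differentiation programme working, and any general dampening is shared by both groups. A chance loss of competence in one culture would not explain a consistent deficit across cells from three mice per genotype.

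The two readouts also agree. Lower Oil Red O staining alone could reflect a problem with lipid synthesis or storage, but a matching fall in adipocyte markers indicates that the cells are less successful at becoming adipocytes. The uninduced controls provide the baseline for both measurements. Because the deficit persists with rosiglitazone, supplying a PPARγ agonist is not enough to overcome it, while the remaining signal shows that some differentiation can proceed without Ahnak.

The conclusion is that Ahnak is needed for efficient adipogenesis in these inguinal pre-adipocyte cultures. Its loss reduces lipid accumulation and adipocyte marker expression by about 75%.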